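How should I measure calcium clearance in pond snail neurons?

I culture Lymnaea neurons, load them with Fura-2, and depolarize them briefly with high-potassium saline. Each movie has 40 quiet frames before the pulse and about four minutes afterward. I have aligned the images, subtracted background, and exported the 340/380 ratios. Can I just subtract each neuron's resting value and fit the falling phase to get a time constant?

Fura-2's 340 and 380 nm signals can fade at different rates, so their ratio can drift while calcium stays constant. Subtracting a resting value leaves that drift in place. Clearance then looks too fast if the drift is downward and too slow if it is upward.

Average the ratio across your neurons and fit D(t) = a·exp(−bt) to the 40 quiet frames, allowing either sign of b. Keep the movie's ending out of this fit, because lingering calcium would be mistaken for drift.

Extrapolate D and correct each neuron's ratio with Rc(t) = R(t)·D(0)/D(t). Now subtract its corrected resting mean, omitting values beyond two standard deviations. From the peak A at time tp, fit A·exp[−(t − tp)/τ] and examine the residuals. Your time constant is τ.

Corrected baselines should be flat, and neurons that did not respond should remain flat to the end. Vary b within its uncertainty to test τ. Spontaneous firing during the baseline makes the correction unreliable, while projected drift that is negligible beside your smallest response makes it unnecessary.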